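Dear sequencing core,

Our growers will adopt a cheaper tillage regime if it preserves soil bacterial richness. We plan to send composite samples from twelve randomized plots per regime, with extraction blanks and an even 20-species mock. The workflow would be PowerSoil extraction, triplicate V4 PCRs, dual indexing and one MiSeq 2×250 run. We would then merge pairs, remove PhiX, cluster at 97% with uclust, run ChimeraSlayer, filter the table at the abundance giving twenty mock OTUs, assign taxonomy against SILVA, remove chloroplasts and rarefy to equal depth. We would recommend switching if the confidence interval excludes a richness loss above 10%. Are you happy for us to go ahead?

Let us start with the read budget. A run yielding roughly ten million usable pairs, spread across 24 soils and a few controls, gives us a few hundred thousand reads each. That will not find every organism, but it supports a comparison at equal depth. V4 is about 253 bases long, so the reads overlap almost completely and merging should be reliable. Blanks and dual indexing reasonably address contamination and misassignment.

Now we put the mock beside the soil. Each mock species makes up about 5% of its community. Chimeras and errors surviving this pipeline might form OTUs at roughly 0.01% to 0.1%, and we can raise the cutoff above all of them without losing a real member. Soil contains thousands of taxa, most individually below roughly 0.01%. At 200,000 reads, an illustrative 0.1% cutoff demands 200 reads, while a real soil taxon at 0.005% supplies ten. Recovering exactly twenty mock OTUs therefore tells us nothing about how many real soil taxa we discard.

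That bears directly on the growers' decision. Suppose one regime supports 4,000 taxa and the other 3,000, with the same 150 common enough to pass. We would turn a 25% loss into no difference, possibly with a reassuringly narrow interval. Rarefying afterwards cannot restore the missing taxa. Simply dropping the filter is also risky, because spurious uclust OTUs could pad both counts and dilute a loss.

I am confident that the filter creates a serious risk of falsely declaring richness preserved, so I would go ahead with one change. Replace the uclust and mock-tuned filtering steps with error-model denoising and chimera removal, such as DADA2 with samples pooled for inference to retain rare variants. The mock then serves as an accuracy check without setting an abundance cutoff.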